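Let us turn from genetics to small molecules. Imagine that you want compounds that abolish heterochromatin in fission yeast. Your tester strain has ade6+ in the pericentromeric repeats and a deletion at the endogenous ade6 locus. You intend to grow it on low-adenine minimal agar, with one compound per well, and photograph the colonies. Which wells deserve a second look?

It is tempting to choose the whitest, but first find out what complete loss looks like. With the otr1R(SphI)::ade6+ reporter, after four days at 30 °C on low-adenine YES, cells lacking the H3K9 methyltransferase Clr4 are pink if they carry ade6-DN/N. They are paler with the missense allele ade6-m210. If that holds on your agar, a whites-only rule could reject a perfect Clr4 inhibitor.

Your medium is different, and results vary between laboratories anyway, so check. Grow the untreated tester, a clr4∆ derivative and a native ade6+ strain on the screening agar with solvent alone. If clr4∆ is clearly pinker than the ade6+ strain, its shade is your target. Otherwise, accept every pale well.

Do not award extra credit for whiteness. Some nearly white mutants retain subtelomeric heterochromatin, and cells that cannot make the pigment can be white with the reporter still silent.

Advance the wells that resemble clr4∆, put whiter wells on a second list, and measure reporter RNA by RT-qPCR before calling any compound a hit.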